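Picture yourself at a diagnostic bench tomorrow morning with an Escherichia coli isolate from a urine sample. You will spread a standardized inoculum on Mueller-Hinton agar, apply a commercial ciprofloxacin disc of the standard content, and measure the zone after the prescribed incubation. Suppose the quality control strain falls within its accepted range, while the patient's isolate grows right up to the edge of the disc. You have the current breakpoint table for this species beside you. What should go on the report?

Some of you will hesitate, because you remember that a blank can mislead. In agar wells, one purified cyclic depsipeptide inhibits a Gram-positive bacterium at a low dose and gives no zone at ten times its best dose. Nobody knows why, or how many other peptides do the same. That is why, when we screen a peptide whose active range is unknown, we dilute one stock across several orders of magnitude, and why we never call it inactive from heavy loading alone.

But ask who chose the dose on our plate. We didn't guess it. This is an established drug at its standard disc content, and the zones from that very content have been validated against breakpoints for this species. The control strain also tells us that the discs and the medium are performing properly. We have no unknown active range to find, and a homemade set of weaker discs would have no breakpoints to be read against.

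So record that there is no zone, consult the table as usual, and report the isolate as resistant to ciprofloxacin.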